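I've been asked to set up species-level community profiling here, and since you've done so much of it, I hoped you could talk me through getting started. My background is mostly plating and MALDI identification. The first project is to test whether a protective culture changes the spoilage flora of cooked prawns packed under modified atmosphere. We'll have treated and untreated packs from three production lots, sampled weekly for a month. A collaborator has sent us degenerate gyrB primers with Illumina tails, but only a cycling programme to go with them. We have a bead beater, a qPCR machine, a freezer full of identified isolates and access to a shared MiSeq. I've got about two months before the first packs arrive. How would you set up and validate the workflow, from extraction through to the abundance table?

I'd build the validation around your isolates and finish a pilot run by week six.

1. Ask for the primers' product size and check them against genomes of the protective culture and likely spoilers, including Photobacterium, Shewanella, Carnobacterium and Brochothrix. Build a database containing gyrB and its paralogue parE, which often co-amplifies in Firmicutes.

2. Make even and culture-dominated mocks from about ten isolates, both as DNA and as cells added to prawns.

3. Stomach 25 g in 225 mL diluent using filter bags. Pellet 10 mL at 10,000 g for 10 minutes, bead beat twice for 45 seconds and column purify.

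4. Test isolates individually, with an annealing gradient. Start with 1 µM primers and 30 cycles, diluting extracts tenfold to check inhibition.

5. Clean, index for eight cycles and sequence, using 2 × 300 if the length suits, 15% PhiX and about 50,000 reads per sample. Always include blanks and a mock.

6. Run cutadapt and DADA2, assign species and divide each species' summed gyrB and parE reads by the sample's total for both genes. Most Carnobacterium and Brochothrix reads can be parE, so gyrB alone could undercount them severalfold. This depends on the primers, so check it in your mocks. Aim for mock recovery within threefold, falling back on 16S plus targeted qPCR.

Sample three packs per treatment, lot and week, including day zero, and freeze spare pellets. Keep plating, since early packs may yield little DNA. Scale proportions by total bacterial qPCR, because the added culture lowers every spoiler's percentage even without inhibiting it.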